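Dear student,

Whenever several processes feed one number, assigning it to just one makes that process look too large.

The enzyme Sirt4 is often assayed through a fragment released from its cofactor. Since one peptide substrate also triggers release without being converted, counting fragments overcounts product. Only measuring the peptide itself shows how much was really changed.

Similarly, manganese vanishing from hydroponic solution overstates what plants absorb. Much goes elsewhere, perhaps into precipitates, and the grower must analyse leaves and roots to learn the true uptake. Both remedies narrow the measurement.

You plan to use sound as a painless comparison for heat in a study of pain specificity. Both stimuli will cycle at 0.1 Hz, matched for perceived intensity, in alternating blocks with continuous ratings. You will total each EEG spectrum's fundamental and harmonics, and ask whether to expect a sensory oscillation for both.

Your totals admit a synchronized task along with sensation, and so can run high, especially for sound. Rating is your wasted cofactor, or your stray manganese. Both stimuli may give convincing sums, tempting you to infer a shared sensory rhythm from a shared task.

Here, narrowing means measuring 0.1 Hz alone, because rating can add harmonics while scarcely altering the fundamental. Remove brief repeating transients first, using the same filters for both stimuli. Add blocks without rating, and count only harmonics that persist in them. Then expect a strong fundamental for painful heat, but possibly none for sound. If its power and phase consistency don't exceed chance, report no reliable auditory response, however clear the harmonics look during rating.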